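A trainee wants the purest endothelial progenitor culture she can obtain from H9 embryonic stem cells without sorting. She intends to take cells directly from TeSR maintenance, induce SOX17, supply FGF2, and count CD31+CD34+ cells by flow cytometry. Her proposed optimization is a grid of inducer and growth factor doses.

Question 1. What does her grid overlook?

It overlooks the medium used before induction. E8-grown H9 cells become about 90% CD31+CD34+, while TeSR-grown cells convert less efficiently.

Question 2. Would extra FGF2 close the gap?

No. Its benefit levels off near 25 ng/mL, although cells from E8 still require it for strong CD31 expression.

Question 3. What should she do first?

She should maintain the cells in E8 for several passages, taking three as a trial number. She should then induce with SOX17 and FGF2 and choose her harvest from double staining on days 5 and 8.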